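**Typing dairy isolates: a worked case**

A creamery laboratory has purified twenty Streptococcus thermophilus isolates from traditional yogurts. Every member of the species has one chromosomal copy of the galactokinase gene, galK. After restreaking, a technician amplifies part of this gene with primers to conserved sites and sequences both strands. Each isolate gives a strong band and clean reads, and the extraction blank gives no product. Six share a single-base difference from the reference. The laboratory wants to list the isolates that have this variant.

The variant can be called directly from the reads. Trim the poor-quality ends, align both strands to the reference, and confirm that they agree at the position of interest. Then record the six isolates as having the variant.

A sequenced band is misleading in a different circumstance, namely when an isolate from a mixed community may lack the target altogether. With no genomic copy to amplify, the primers can pick up a minute amount of foreign template, sometimes even after repeated restreaking. The product then has the right sequence although the isolate is a noncarrier. Such presence-or-absence questions require a measurement of copies per genome by qPCR, or a genome sequence.

Here, however, every cell supplies its own galK. Foreign DNA at a thousandth of that level would compete for the same conserved primer sites and contribute too little product to alter the base call. The dominant sequence therefore belongs to the isolate, and measuring its abundance would add nothing. Ordinary PCR and Sanger sequencing answer the laboratory's question.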